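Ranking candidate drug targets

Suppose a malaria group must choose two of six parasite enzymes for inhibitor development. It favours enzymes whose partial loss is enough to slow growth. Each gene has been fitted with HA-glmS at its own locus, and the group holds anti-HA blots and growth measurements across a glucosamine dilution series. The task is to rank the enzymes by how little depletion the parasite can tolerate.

The natural first move is to plot growth against the percentage of HA signal remaining. However, each line's 100% may be a different multiple of normal, because insertion can itself change expression. An enzyme overproduced threefold must fall by two thirds just to reach its normal level, so a sensitive target could rank last.

Rebuild the horizontal axis before ranking. Culture the parent and independent clones at every dose, including zero, with at least three biological replicates. Measure each enzyme in stage-matched samples by targeted mass spectrometry or a native-protein antibody, correcting for loading. Multiply the baseline ratio B (untreated tagged over untreated parent) by the surviving fraction r (treated over untreated tagged) to obtain W. Too little is known about these shifts to borrow B from another locus.

Plot growth relative to the parent, preferably over three or more cycles, against W, using doses that leave the parent unaffected. Favour enzymes whose growth curves decline at the smallest drop below W = 1, allowing for uncertainty. Leave any whose W never falls clearly below one unranked, pending stronger depletion.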